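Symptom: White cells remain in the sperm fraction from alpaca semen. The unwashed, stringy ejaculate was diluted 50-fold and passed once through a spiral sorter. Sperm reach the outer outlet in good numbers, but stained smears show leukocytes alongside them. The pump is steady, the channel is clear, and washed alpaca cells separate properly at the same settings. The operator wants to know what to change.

Feed the outer fraction back through at the same flow rate, allowing four passes initially and discarding each inner fraction. Dilution alone may leave gel-like material that displaces large cells outward without disturbing sperm. Poor removal is expected for a pass or two while the fluid is being conditioned, and useful separation comes afterward. The mechanism is unproven, and its extension to alpacas needs checking, so count leukocytes after each pass and image leukocyte-sized beads in a test aliquot. If they never regain the inner wall, prewash or dilute more.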